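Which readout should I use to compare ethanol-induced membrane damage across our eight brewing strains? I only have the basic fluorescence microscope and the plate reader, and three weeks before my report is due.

Use propidium iodide and count stained cells under the microscope. Brewing strains differ in flocculation and size, which distorts plate reader signals.

Grow all eight to the same phase and try 0, 10, 15 and 20% ethanol for an hour. Wash, stain with about 5 µg/ml PI for 10 minutes in PBS with 10 mM EDTA to disperse flocs, and score 300 cells per sample from paired brightfield and fluorescence images. Include heat-killed cells as a positive control.

Spend week one finding the dose that best separates the strains and week two running three independent cultures, leaving week three for writing. If you lack a suitable red filter, methylene blue in brightfield gives a workable viability comparison.

Staining afterward misses wounds that reseal. To check whether ethanol causes any, include PI during exposure, with and without 20 mM EGTA to hinder calcium-dependent repair. EGTA may itself stress cells, so also run it without ethanol.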